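When an incidental trait feeds into a score, it can be mistaken for the property being studied.

Yeast geneticists judge division control by how much volume a newborn cell gains before committing to divide. That gain depends on growth rate as well as waiting time, so slow growers seem to have lost a brake on division.

Enzymologists judge preference for methylated pectin, a plant polymer, by how quickly different products are cut. Chain length probably affects that rate too, so a methylated product that happens to be fragmented can look like the favourite.

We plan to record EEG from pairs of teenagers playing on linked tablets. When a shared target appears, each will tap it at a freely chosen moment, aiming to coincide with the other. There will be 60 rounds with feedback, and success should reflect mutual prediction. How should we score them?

Coinciding, too, can have more than one source, and a simple score rewards them all alike.

- The measurement is tap agreement, like volume gain or cutting rate.
- The target is prediction, like division control or methylation preference.
- The intruder is the similarity of hurried reactions, like growth rate or chain length.

Impatient pairs could thus pass for perceptive ones. With buttons, the usual margin of (RT1 + RT2)/8, where RT is response time, can let racers win without coordinating. That evidence is mixed, and tablets need their own check.

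Begin with a margin that tightens smoothly for fast taps. In seconds, set A = (exp(RT) − 1)/2.5 below 1.6 s, otherwise A = RT, and require |RT1 − RT2| < (A1 + A2)/8. Tell players that tapping quickly makes the task harder, but share neither formula nor breakpoint. Pilot racing against coordinating, and reduce the fast margins further if racing succeeds as often.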